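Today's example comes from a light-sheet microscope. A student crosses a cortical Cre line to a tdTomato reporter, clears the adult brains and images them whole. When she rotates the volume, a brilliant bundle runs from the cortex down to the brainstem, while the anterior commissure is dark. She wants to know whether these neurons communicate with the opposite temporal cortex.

She cannot tell yet. Packed axons add their light together, so a reporter can display a bundle beautifully and miss scattered fibers entirely. Imaging the whole brain does not change that. And with both sides red, arriving branches look just like local ones. She should inject a strongly expressing Cre-dependent GFP virus into one hemisphere, include large injections, and wait three to four weeks. Then she should search the opposite cortex as well as the commissure, beginning at the mirror position, because branches can show up even where no crossing is visible.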